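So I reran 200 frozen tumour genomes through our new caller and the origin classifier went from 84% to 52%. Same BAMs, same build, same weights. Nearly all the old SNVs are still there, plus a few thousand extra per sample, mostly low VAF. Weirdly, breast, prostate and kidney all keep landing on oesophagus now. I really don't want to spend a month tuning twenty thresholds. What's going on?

Most likely the new caller is letting through a systematic low-VAF artefact that resembles oesophageal mutations. Oesophageal adenocarcinoma has a high burden and a lot of SBS17, with T>G and T>C changes, especially at CTT. Breast, prostate and kidney often have only a few thousand real SNVs, so your extras can swamp both their spectrum and their regional mutation pattern. One recurring error pushes every sample the same way, so removing it alone may recover most of the loss.

Take about 20 samples that flipped and a few that didn't, split the new calls into shared and new-only with bcftools isec, and classify the shared set. If the right answers return, the extras are responsible. If they don't, look at how the conversion script reads the new VCFs, particularly the sample columns and multi-base substitutions.

First check that the extras are actually PASS and that the caller's filtering step ran, since many scripts ignore the FILTER column. Then compare their 96-channel spectrum with the shared calls, looking for a class inflated across all three cancers. View a couple of dozen in IGV, watching for single-base repeats such as runs of G. Remove each suspect class alone from the extras and rescore, using equally many other extras as a control. If none stands out, remove them cumulatively.

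Let the result guide your filter. T>G calls with poor base quality or support on one strand suggest sequencing error, which calls for a base quality, strand or repeat-context filter. Sites recurring across unrelated patients need a panel of normals, ideally built with the new caller from 40 or more of your own. C>A calls with read orientation bias suggest oxidative damage and need an orientation filter. If the extras look clean and share each tumour's own spectrum, they may be real subclonal mutations that the training pipeline never detected.

Keep full quality filtering on, since targeted removal may be only a partial fix. If you need more, try minimum VAFs of 5%, 7.5% and 10%, with at least three or four supporting reads. Choose filters on half the cohort and confirm on the other half, watching the low-purity tumours, which will lose real calls first.

If that doesn't get you near 84%, keep the old caller for the classifier and use the new one for everything else. Retraining is only worthwhile if you have to retire the old pipeline.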